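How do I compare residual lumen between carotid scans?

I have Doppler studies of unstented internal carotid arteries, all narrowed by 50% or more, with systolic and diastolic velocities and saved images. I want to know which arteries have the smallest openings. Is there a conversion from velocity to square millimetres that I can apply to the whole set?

A direct conversion would make long lesions look tighter than they are. Although viscous resistance suggests that length should slow the jet, longer lesions in patients tend to run faster for a given opening. Velocity tracks length divided by area better than it tracks area alone.

So measure each narrowing from end to end, in diastole, using whichever view shows it longest. With that length L in millimetres and the highest velocities in m/s, the area in mm² is approximately 0.31 × L/(peak-systolic velocity − 2.02). Cross-check with 0.12 × L/(end-diastolic velocity − 0.63). A systolic peak of 2.8 m/s then implies about 4 mm² at 10 mm, but 8 mm² at 20 mm.

Both denominators must be comfortably positive, and the answer cannot exceed the normal distal lumen. Below about 7 mm, length has no established effect. Don't extend this to bilateral stenoses of at least 50%, heavily calcified vessels or near-occlusions.

Findings vary between labs, so test your estimates against reference imaging. The coefficients assume angiographic lengths. Duplex lengths are unvalidated, so have two observers compare theirs.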